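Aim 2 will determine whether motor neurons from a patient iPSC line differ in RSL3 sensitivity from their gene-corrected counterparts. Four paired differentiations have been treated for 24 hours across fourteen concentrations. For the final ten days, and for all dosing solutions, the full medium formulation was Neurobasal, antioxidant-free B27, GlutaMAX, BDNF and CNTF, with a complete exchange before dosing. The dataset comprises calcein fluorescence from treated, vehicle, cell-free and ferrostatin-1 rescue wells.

The formulation was reviewed because thiol supplements, notably β-mercaptoethanol, can conceal RSL3-induced ferroptosis when present during exposure. Neither antioxidant-free B27 nor the drug's direct action on GPX4 excludes that possibility. The effect has not been seen uniformly across laboratories, and users of such supplements should test it with parallel curves. Our culture medium and dosing solutions contain no such supplement, so the standard single-medium analysis will proceed.

Fluorescence will be converted to percent viability within each line and plate as 100 × (treated − blank) / (vehicle − blank). Technical replicates will be averaged, and one logistic curve will be fitted per line per differentiation. Where viability remains above half throughout, the EC50 will be reported as exceeding the top concentration.

The primary outcome will be the paired difference in log EC50, with differentiation as the unit of replication. We will present it as a fold change with a 95% confidence interval. A consistent shift, with killing prevented by ferrostatin-1, will be interpreted as a difference in ferroptosis sensitivity between the lines.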